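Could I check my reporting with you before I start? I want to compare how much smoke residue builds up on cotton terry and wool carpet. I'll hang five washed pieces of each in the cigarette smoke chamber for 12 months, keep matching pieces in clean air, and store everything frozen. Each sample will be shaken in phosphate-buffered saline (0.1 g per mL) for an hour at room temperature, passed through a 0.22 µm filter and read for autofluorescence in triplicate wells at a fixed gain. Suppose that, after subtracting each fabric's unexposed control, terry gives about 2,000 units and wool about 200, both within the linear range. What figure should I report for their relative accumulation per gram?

I wouldn't report a figure for accumulation from those readings. What you could report is that terry yields about ten times as much PBS-extractable fluorescence per gram as wool.

To turn that into accumulation, the two fabrics would have to release similar fractions of their residue, and I doubt they do. Cotton wets readily and gives up water-soluble material fairly easily. Wool is keratin, with charged and hydrophobic sites that bind smoke compounds much as they bind dyes, so an hour in saline could leave most behind. Would that be enough to matter? If, say, terry released 50% and wool 5%, identical loads would give exactly your numbers. Subtracting the clean controls doesn't help, because it removes background and says nothing about recovery.

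Before committing twelve months, I'd smoke some pilot pieces and follow the PBS with repeated methanol or DMSO extractions, running unexposed fabric alongside. I'd also check recovery of a known amount of smoke condensate aged on each fabric. Until then, even the ranking is uncertain.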